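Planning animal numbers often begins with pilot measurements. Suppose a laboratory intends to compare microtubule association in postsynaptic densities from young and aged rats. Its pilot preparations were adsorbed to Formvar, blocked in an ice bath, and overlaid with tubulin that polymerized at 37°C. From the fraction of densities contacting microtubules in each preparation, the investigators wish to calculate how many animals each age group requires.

A sample size calculation inherits any bias in its pilot. Here, film blocked only in the cold may retain microtubules at 37°C, adding coincidental contacts that can obscure an age difference. Since required numbers scale with variance divided by the squared difference, halving the apparent difference at equal variance roughly quadruples them. No standard correction exists, because the size of the bias is unknown.

The pilot should therefore be repeated with blocking at both temperatures. Following the cold blocks, grids spend 15 minutes at 37°C on 10% goat serum supplemented 1:100 with protease inhibitors, and are rinsed before meeting tubulin. Merely equilibrating them in warm buffer supplies no protein to coat sites that heat may uncover.

This practice rests on mainly qualitative observations in a single system and needs local confirmation. Among sample-free grids, unblocked ones demonstrate polymerization, cold-blocked ones measure the original background, and doubly blocked ones should be virtually empty. Persistent sticking calls for a longer warm block.

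Animal numbers are then calculated from each preparation's excess contact over similarly sized, identically blocked latex beads.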